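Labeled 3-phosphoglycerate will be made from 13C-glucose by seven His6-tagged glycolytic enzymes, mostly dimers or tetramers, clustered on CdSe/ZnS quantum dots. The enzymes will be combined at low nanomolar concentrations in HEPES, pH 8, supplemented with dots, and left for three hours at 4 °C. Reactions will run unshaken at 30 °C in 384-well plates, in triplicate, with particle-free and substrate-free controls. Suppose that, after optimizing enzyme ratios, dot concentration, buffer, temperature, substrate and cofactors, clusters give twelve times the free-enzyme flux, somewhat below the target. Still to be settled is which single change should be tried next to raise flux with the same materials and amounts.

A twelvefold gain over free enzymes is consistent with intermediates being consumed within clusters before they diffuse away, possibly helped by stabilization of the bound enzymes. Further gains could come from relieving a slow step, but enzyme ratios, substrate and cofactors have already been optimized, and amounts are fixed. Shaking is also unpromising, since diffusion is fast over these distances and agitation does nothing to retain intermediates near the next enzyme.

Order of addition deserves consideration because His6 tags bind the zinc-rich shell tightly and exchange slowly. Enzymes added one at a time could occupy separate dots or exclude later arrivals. Yet these dimers and tetramers can also bridge dots, so each addition might instead build onto the previous one and place consecutive steps together. Is premixing then really the best arrangement? Nothing optimized so far answers that, and the binding chemistry allows either outcome.

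The direction is suggested only by a small set of measurements on such cascades. Flux tends to be highest when enzymes are added in pathway order, intermediate with premixing, and lowest in reverse order. On quantum dots, a fresh portion of particles before each enzyme can add to the gain. Findings across laboratories are mixed and the explanation is unproven, so the risk that premixing costs flux needs a direct check.

The next change will be stepwise assembly from the first enzyme to the seventh, each preceded by a seventh of the dots, with ten-minute pauses. Triplicates will be compared with the standard premix at identical amounts and final incubation, and that comparison will decide which method is used.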